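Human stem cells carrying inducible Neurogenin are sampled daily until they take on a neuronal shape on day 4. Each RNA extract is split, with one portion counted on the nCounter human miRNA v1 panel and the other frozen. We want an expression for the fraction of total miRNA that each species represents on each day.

Ordinarily one divides each count by the total and verifies the largest by qPCR, but this never tests whether the total is complete. The v1 panel can miss miR-124, which biology predicts will be abundant here.

A working probe gives counts C ≈ kN, where N is the number of molecules. If a species with share f goes undetected, the total shrinks to (1 − f) of its proper value, multiplying other shares by 1/(1 − f). Rescaling cancels out of this ratio, so an independent measurement is needed.

In qPCR, product roughly doubles each cycle, making N proportional to 2^(−Cq). For target t and an anchor a that both platforms measure well, Nt/Na ≈ 2^(Cq,a − Cq,t). Hence:

Target counts ≈ anchor counts × 2^(Cq,a − Cq,t).

So assay miR-124 and at least two anchors in every frozen portion. If it was missed, average the anchors' estimates, insert the result labelled as qPCR-derived, and recalculate all fractions.

The derivation assumes comparable reverse transcription and representative anchor probes, so compare anchors and treat fractions as approximate. The detection gap is sparsely documented, and running synthetic miR-124 tests it directly.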